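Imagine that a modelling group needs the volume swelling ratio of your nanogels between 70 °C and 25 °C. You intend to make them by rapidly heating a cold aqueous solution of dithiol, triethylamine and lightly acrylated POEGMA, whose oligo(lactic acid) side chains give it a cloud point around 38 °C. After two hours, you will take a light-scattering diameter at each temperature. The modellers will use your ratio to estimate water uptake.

**1. How is the ratio calculated, and will this preparation supply it?**

The ratio is Q = (diameter at 25 °C / diameter at 70 °C)³, which assumes that the same particles exist at both temperatures. Those formed by heating this aqueous mixture dissolve as they cool, so their Q would be meaningless.

**2. Which preparation gives something that swells?**

Use tetrahydrofuran (THF) to deliver the reagents. Take up 0.5 mg of polymer, 97 µL of 2,2′-(ethylenedioxy)diethanethiol (0.97 g/L in THF) and catalytic triethylamine in 1 mL of THF. Drip that into 3 mL of briskly stirred, unsalted water at 70 °C, vented in a hood. Give it two hours there, losing the THF in the first.

**3. What should the modellers receive?**

The diameter nearly triples, so expect Q somewhat below 27. Confirm from size and intensity that reheating reverses the swelling and that a sample without dithiol dissolves. Then send your measured Q, described as the hydrodynamic volume ratio of clustered particles.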